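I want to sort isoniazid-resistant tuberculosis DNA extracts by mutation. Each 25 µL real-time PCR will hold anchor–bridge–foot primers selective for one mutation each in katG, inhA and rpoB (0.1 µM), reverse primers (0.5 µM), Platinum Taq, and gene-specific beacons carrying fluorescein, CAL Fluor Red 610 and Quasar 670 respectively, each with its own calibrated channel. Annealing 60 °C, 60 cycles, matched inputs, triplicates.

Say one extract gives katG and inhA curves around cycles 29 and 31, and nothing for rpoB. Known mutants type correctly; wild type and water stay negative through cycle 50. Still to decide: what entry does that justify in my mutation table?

My first question is whether one real amplification could produce both curves through optical leakage or cross-reaction. The dyes are well separated, the channels are calibrated, and each beacon must recognize its own gene's amplicon. Leakage large enough to create a convincing second curve should also have made known mutants mistype, and it did not.

Could the selective primers be copying wild-type DNA? At matched input, wild type stays negative through cycle 50, at least 19 cycles beyond these signals. That is roughly a 500,000-fold margin at ideal efficiency, so breakthrough is implausible.

I also consider whether rpoB simply failed. Two good curves argue against general inhibition, the mutant controls show that the assay works, and separate primer pairs at this input are unlikely to suppress it completely. However, it asks about only one mutation.

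I would enter "targeted katG mutation detected; targeted inhA mutation detected; targeted rpoB mutation not detected," naming each substitution and recording cycles 29 and 31. This fits the extract's isoniazid resistance. I would not extend it to "rpoB wild type" or "rifampicin susceptible," since other rpoB mutations were not tested.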